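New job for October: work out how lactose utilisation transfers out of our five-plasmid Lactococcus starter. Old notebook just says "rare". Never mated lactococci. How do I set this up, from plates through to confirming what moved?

Use solid-surface matings into a plasmid-free, lactose-negative recipient such as L. lactis MG1614, which resists streptomycin and rifampicin. Grow the donor in lactose M17 and the recipient in glucose M17, both with 0.5% sugar, static at 30°C. Mix 1 mL of each in late exponential phase, pellet, spread on 5% skim milk agar with 1% glucose, and incubate overnight. Set up several independent matings.

Wash off in saline and plate everything on bromocresol purple lactose indicator agar with 200 µg/mL streptomycin and 50 µg/mL rifampicin. Look for yellow colonies after two or three days. Count donors for the frequency, and plate each parent alone. If background growth hides the positives, spread more thinly. If you get nothing, spot donor supernatant on a recipient lawn, because starter bacteriocins or phage can kill it.

Restreak candidates, then confirm them by recipient-specific PCR and lacG PCR. Long-read sequence total DNA from the donor and three or four independent transconjugants. Rare lactose transfer often involves the lactose plasmid fusing with a conjugative element through an insertion sequence, so what arrives may be larger than any donor plasmid, or sit in the chromosome.

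Watch for transconjugants that clump in broth, as these often transfer onward at much higher frequency. When testing that, remember that MG1363 derivatives such as MG1614 carry their own chromosomal sex factor.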